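A microbiologist would assume that the indole dose protecting normal Pseudomonas from an antibiotic is the right dose for testing its mutants. But mutations can shift the protective dose, possibly by changing a balance between defence and stress. A mutant then looks unprotected, and its gene essential, when another dose would work.

My other reading was on grid cells, neurons whose joint activity traces a doughnut shape. Analysing only the busiest moments favours recordings, while sampling randomly favours simulations without rhythms. High activity probably marks reliable peaks in the former and noise in the latter.

In both, a uniform procedure suits some contestants better than others.

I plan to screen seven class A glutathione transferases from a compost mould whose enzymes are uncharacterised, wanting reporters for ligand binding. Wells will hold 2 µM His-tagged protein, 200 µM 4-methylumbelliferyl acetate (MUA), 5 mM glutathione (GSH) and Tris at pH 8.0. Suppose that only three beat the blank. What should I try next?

I would have offered seven different proteins one recipe. Whatever works best far from a chosen recipe gets underrated, however capable it is. My GSH concentration corresponds to the borrowed indole dose or the sampling rule, so the four failures might include useful enzymes. Unlike the indole series, my first test needs only two settings, one of them zero.

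That choice comes from known behaviour. Class A isoforms from other fungi cleave MUA slowly without GSH, and adding it speeds some while making others undetectable. For my mould this is only a suspicion. I'll rerun all seven at 0 and 5 mM GSH, reading every minute for an hour. Each condition gets an enzyme-free blank, since GSH itself cleaves MUA. Suppressed enzymes should emerge at zero, while a mock purification should stay flat. I'll accept activity in either condition, and measure ligand inhibition in whichever GSH-free reactions work.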